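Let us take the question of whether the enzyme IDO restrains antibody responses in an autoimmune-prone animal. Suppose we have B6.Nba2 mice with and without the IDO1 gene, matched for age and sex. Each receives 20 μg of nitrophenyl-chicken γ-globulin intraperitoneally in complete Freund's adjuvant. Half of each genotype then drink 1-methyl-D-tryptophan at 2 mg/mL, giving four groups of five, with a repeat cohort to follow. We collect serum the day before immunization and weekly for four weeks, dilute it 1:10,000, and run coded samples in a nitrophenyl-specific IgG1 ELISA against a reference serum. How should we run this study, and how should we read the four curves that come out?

The signal begins with nitrophenyl-specific B cells, which can remain IgM producers or switch to IgG1, IgG2b or IgG2c. Freund's adjuvant encourages IgG2c, so redistribution could resemble a change in total response. However, IgG1 is a major component of the response to this protein conjugate, and masking substantial restraint would require a large, opposing shift. A subclass check on peak sera is sufficient.

Secreted antibody then enters serum, with some lost to antigen binding and clearance. The antigen dose is small and shared, so these losses are unlikely to separate the groups. On the plate, weak binders wash away and excess antibody goes uncounted. Roughly 0.1 to 1 mg/mL becomes 10 to 100 ng/mL after dilution, which is workable, provided samples above the reference curve are diluted further. Densely haptenated albumin captures a broad affinity range while excluding anti-carrier antibody.

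The drug needs more careful interpretation, because the D isomer barely inhibits IDO1 directly and affects other pathways. The treated knockouts already provide the appropriate control.

The study can run as planned, with water intake monitored and genotype, drug and their interaction compared over time. Expect low baselines rising to a peak or plateau around weeks two to four. Higher titres in untreated knockouts indicate that IDO1 restrains the IgG1 response. A drug-induced rise confined to wild types supports IDO1 dependence, whereas an effect in knockouts is IDO1-independent. Four overlapping curves argue against substantial restraint of this response, without settling IDO1's role in spontaneous autoantibody production.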